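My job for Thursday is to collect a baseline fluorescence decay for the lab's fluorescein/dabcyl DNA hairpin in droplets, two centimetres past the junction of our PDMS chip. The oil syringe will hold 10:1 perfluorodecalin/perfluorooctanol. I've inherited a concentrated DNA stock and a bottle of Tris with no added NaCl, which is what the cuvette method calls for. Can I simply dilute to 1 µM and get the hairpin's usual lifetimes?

That bottle won't do. It's fine in a cuvette, where this hairpin decays identically at low salt and at 150 mM NaCl, but in our droplets low salt distorts the decay. I'd be recording an effect of the format and calling it the baseline. Bringing NaCl to 150 mM gets rid of the distortion, so the droplets will match the cuvette. I'll dilute the DNA to 1 µM in fresh 25 mM Tris, pH 7.5, with 150 mM NaCl and 0.2 mM MgCl2, and use that buffer for every aqueous line on Thursday.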